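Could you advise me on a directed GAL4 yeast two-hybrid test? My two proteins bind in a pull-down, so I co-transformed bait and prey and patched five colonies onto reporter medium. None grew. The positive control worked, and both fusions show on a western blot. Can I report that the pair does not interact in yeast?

Not yet. A real interaction can activate reporters in only about 5–20% of colonies, so five could easily all fail. How commonly this happens is unknown, so measure your own fraction. Patch 100 colonies separately onto reporter and plasmid-selection plates, with equal numbers of both empty-vector controls. Avoid pooling, which hides the fraction. After three to five days, count responders over viable patches. Call an interaction if an excess over controls recurs in an independent transformation. If none responds, report "not detected", with a 95% upper bound near 3%.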